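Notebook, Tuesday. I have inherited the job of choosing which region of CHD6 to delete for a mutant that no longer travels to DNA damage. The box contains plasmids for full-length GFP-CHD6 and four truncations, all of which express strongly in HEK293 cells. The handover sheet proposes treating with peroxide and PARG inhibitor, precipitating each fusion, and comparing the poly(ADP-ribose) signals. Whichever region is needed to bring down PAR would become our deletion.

That comparison only works if every culture makes similar amounts of PAR. Too much CHD6 strongly suppresses PAR production, and a PARG inhibitor cannot rescue chains that never existed. I don't know which truncations retain this effect. A fragment that has lost it might look like my best binder while the full-length protein looks negative, and I would delete the wrong region.

So my first blot will be total PAR for every construct and GFP alone, after an hour in 5 µM PARG inhibitor with or without 1 mM peroxide. If any construct flattens the response, I will give the whole series the same external supply:

1. I will express each fusion, GFP alone and the known binder GFP-CHD4 separately, omitting peroxide.
2. I will lyse in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT with protease, PARP and PARG inhibitors, then sonicate briefly and clarify.
3. I will coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR or free biotin in PBS for 30 minutes at 4°C. Biotinylated H3K9me3 peptide beads will be a positive control for full-length CHD6.
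4. I will quench for 15 minutes in 80 µM biotin and wash twice.
5. I will rotate 2 mg of each extract with 5 µL of packed beads for two hours at 4°C, wash up to five times in lysis buffer, and elute in hot SDS sample buffer.
6. I will blot inputs and eluates for GFP, judging each fragment against its own input.

I can trust the map if CHD4 is captured, the biotin lanes are clean and GFP alone stays off. A required region might still act through a partner, so direct binding would need purified protein.

Finally, I will compare the deletion with wild type by laser micro-irradiation. Recruitment that depends on PAR should vanish under PARP inhibition and linger under PARG inhibition.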